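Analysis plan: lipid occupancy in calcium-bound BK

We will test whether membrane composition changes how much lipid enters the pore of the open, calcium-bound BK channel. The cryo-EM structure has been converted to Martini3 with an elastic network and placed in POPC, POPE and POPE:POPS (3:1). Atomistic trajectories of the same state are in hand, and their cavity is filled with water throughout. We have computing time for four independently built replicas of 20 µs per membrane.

The natural first choice is to solvate each system, run it and compare lipid counts, and we will do exactly that.

That design misleads when a pore loses its water in atomistic simulations but keeps it in Martini3, as can happen with calcium-free BK. The retained water can suppress lipid entry and sustain a composition difference that fades in a dry pore, so such projects need an additional condition with water excluded. Our channel is open and stays hydrated atomistically. A wet cavity is therefore the state of interest, and we will run no dry condition.

In each frame we will count water beads, headgroup beads, tail beads and distinct lipids in a cylinder of 1 nm radius, extending 2 nm from the innermost filter residue toward the cytoplasm. Bead counts will be multiplied by about four for comparison with atomistic counts. Error bars will come from the four replica means.

POPC against POPE will test the neutral headgroup, and POPE against the mixture will test the addition of anionic lipid. Occasional headgroup visits will not be reported as block.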